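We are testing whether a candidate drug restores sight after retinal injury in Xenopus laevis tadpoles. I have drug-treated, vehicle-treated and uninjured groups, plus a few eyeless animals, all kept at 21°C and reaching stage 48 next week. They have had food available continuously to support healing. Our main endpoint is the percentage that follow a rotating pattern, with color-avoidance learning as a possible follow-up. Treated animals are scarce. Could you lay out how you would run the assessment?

Take every group off food for about 24 hours before the pattern test. With constant access, many tadpoles will be too full to swim much, and restored sight cannot show up in an animal that stays put.

Your endpoint is a product: proportion following = proportion scorable × proportion following among the scorable. A drug that works could look useless if the treated animals are inactive, and you have too few to discard the inactive ones.

1. Try the fast on spare animals first, including some injured ones, and confirm that most swim and that they stay healthy. The timing comes from hands-on experience at 16°C, and the size of its benefit is unmeasured. At 21°C, hunger may set in earlier.
2. End each group's last meal 24 hours ahead of its test slot. Move the animals into fresh medium so they cannot go on filtering food, and suspend all feeding through the end of the test.
3. Set three to five animals in a 15 cm dish containing no food. Beneath it, run triangles around the perimeter at approximately 18 degrees per second, close to their own pace.
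4. Once 15 minutes have passed, log each tadpole as clockwise, counterclockwise or other (motionless, cutting across the center or colliding).
5. Change direction, log them after a further 15 minutes, and average the two proportions following.
6. Restore food immediately.
7. Read the treatment groups against your controls. A clear majority of uninjured animals should follow. Eyeless animals will not score zero, because random circling often matches the pattern. If the uninjured score is weak, check for immobility and food carryover before drawing any conclusion about the drug.
8. For the learning follow-up, allow one or two days of normal feeding, which is a plausible but unverified recovery time. Give a meal directly before training and keep food in the arenas, because hunger would make even sighted animals fail.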